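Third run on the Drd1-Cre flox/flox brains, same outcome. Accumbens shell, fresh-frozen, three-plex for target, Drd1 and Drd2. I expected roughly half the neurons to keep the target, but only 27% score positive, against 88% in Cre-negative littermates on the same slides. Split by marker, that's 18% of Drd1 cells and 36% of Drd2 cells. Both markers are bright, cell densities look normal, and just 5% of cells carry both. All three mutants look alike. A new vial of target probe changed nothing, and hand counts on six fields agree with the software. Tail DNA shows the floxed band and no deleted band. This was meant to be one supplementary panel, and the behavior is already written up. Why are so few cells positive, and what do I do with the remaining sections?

My best bet is that Cre has also deleted the target in many D2 neurons. Check which driver you have, because GENSAT Drd1-Cre can remove a floxed gene's mRNA from most shell D2 cells too, though this may depend on the allele. Recombination is permanent, so transient Cre expression during development could do it despite only 5% adult marker overlap. That mechanism is unproven, and the other candidate is secondary downregulation in D2 cells with intact alleles. Your controls argue against staining or counting problems. Germline deletion is unlikely, provided the tail PCR detects the deleted band in mutant striatal DNA.

Stop repeating this panel and use a few sections for Cre, Drd2 and target, including dorsal striatum and cortex. Cre in Drd2 cells would support ongoing off-target expression, though its absence won't exclude earlier activity. Add germline-null tissue if available, since probes reaching into retained exons can detect truncated transcript. If your 18% in D1 cells is all background, D2 retention is only about (36 − 18) / (88 − 18), or a quarter.

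Keep the rest at -80 for a direct test, either BaseScope across the new exon junction alongside Drd2, if the deleted transcript is stable, or deletion PCR on captured Drd2 cells. Sorted D2 nuclei from another mutant would be cleaner. Deletion in those cells settles it, while intact alleles favor downregulation. An Ai14 cross is a slower fallback, and reporters can recombine more readily than your allele.

The behavior can't currently be called D1-specific, so report both percentages and revise that claim. Normal behavior in a Drd2-Cre knockout would argue that D2 loss alone is insufficient, but combined loss could still be required. To recover the claim, you'd need an independently validated driver or an adult manipulation, such as Cre-dependent viral CRISPR after confirming that adult Cre is restricted to D1 cells.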